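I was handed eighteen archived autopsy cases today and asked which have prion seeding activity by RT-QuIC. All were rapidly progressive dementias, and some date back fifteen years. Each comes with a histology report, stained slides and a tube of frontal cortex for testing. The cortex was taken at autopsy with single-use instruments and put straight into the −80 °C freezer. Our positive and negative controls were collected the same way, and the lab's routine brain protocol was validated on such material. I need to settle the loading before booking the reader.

Does archival material need special settings? It would if I were testing dewaxed paraffin sections. Those can pick up prions from a microtome, and their negatives sometimes react at 10⁻² to 10⁻³ tissue, so I would cut with fresh blades and choose one dilution against many matched negatives.

But this cortex went directly into the freezer and never met formalin, wax or a microtome. Concentrated frozen brain inhibits the reaction, which our routine dilutions already allow for. I will book the reader and use our usual loading, controls and cutoff.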